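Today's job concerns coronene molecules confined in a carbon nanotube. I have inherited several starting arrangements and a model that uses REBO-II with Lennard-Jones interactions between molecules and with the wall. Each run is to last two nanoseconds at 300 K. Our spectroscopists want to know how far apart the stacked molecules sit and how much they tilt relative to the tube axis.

Does anything in the potential need adjusting? The C–H bond strength becomes an obstacle when hydrocarbons must shed hydrogen and fuse into a ribbon within a short, very hot simulation. That calls for slightly weaker bonds, with enough hydrogen left on the edges to prevent curling. These runs are at 300 K, however, and the question is how intact molecules stack. No bond has to break, and hydrogen staying attached is the correct behavior. I will keep the standard parameters.

I will minimize each arrangement, equilibrate it under NVT conditions and discard the frames recorded before the energy and tilt settle. In the remaining frames, I will fit a plane to each molecule's carbons and calculate the angle between its normal and the tube axis. I will report both the axial distance between neighboring centers and the perpendicular distance between planes, since these differ in a tilted stack. Agreement among the starting arrangements will help me judge whether the sampling is adequate.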